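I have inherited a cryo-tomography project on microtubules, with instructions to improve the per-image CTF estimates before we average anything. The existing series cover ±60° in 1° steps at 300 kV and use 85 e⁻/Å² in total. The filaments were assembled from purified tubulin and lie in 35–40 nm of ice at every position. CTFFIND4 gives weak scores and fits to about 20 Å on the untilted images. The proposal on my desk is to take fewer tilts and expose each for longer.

Is there any reason that more electrons would fail to help? They do little for fit resolution in FIB-milled lamellae, where going from about 1 to 9 e⁻/Å² mostly raises the score of untilted images. There the limit follows thickness, probably because a slab a couple of hundred nanometres deep contains a broad range of defocus, and the thing to try is thinner milling.

Our ice is 35–40 nm everywhere, barely more than a microtubule's width. The defocus spread across it is far too small to wipe out rings at 20 Å, and there is almost nothing to remove. Dividing 85 e⁻/Å² among 121 images gives only about 0.7 e⁻/Å² each, from a specimen that scatters weakly. Noise is the sensible explanation, so I will go ahead with the proposal.

1. I will confirm the pixel size, voltage, spherical aberration and defocus search range in the fitting settings, and save the current zero-tilt scores and resolution limits as a baseline.
2. I will take untilted test images of fresh, comparable areas at about 0.7, 2 and 3 e⁻/Å², all at one nominal defocus.
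3. I will fit them identically, read the score and the resolution limit separately, and inspect the spectra to see whether additional rings really match the model.
4. I will set the scheme using n = 120/increment + 1. Steps of 3° give 41 images, which means about 2.1 e⁻/Å² each at our present total, or 3 e⁻/Å² at a total of 123. I will choose the lower total if its fits are adequate, to limit radiation damage.
5. I will reconstruct the first few series and check their alignment before queuing the rest, since wider steps make neighbouring views less alike.

The test images will tell me how large the gain is. We can keep preparing the grids as we do now.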